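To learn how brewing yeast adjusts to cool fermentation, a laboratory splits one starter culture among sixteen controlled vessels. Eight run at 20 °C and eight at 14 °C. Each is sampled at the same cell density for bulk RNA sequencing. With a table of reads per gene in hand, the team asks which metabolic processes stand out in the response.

The right test follows from the two sources of variation in a count. Sampling reads contributes a variance equal to the mean, μ. Differences between vessels contribute αμ², where α is the dispersion. Together they give σ² = μ + αμ².

Gene-set enrichment analysis (GSEA) normally scores each gene by its signal-to-noise ratio, SNR = (μ1 − μ2)/(σ1 + σ2). Substituting group means of fμ and μ gives

SNR = (f − 1)/[√(f/μ + αf²) + √(1/μ + α)].

Abundance stops mattering only when μ well exceeds 1/α. For α = 0.1, that happens early, and a doubling scores about 1 at either 100 or 10,000 reads. For α = 0.001, the same doubling climbs from roughly 3 to 10. Vessels sharing a starter may be alike enough to show such a climb.

GSEA weights genes by their scores, so a few abundant responders can then dominate a set. Its usual null distribution comes from shuffling sample labels, which mixes the temperatures and destroys those large scores. A set can therefore beat the null without containing any excess of changed genes. Adding vessels does not remove this mismatch.

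This reasoning leads to a procedure.

1. Estimate α from raw counts with edgeR.
2. Normalize by median of ratios, compute SNR, sort genes by mean count, and draw a boxplot for every 1,000 genes. Ignore widening below a few tens of reads.
3. If widening continues, remove both the weighting and the label shuffling. Submit all expressed genes, ranked by signed SNR, to preranked GSEA with the classic statistic and gene-set permutation. If the spread is level and α mostly exceeds 0.1, label shuffling remains reasonable.
4. Inspect each hit's leading edge, the genes driving its score, for dependence on a few abundant transcripts.

Gene-set permutation treats genes as independent, so coregulation inflates its significance. Which approach controls errors better overall is unresolved. Retest important processes with camera, which allows for correlation.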